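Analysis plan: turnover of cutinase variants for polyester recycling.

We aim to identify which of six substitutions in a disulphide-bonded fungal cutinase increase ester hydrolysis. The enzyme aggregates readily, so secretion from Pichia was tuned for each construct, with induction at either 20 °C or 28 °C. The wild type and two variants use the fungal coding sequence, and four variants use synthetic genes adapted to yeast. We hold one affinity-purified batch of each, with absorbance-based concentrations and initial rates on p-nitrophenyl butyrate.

Ranking these batches now could credit a substitution with a difference created during production. Synonymous codons and induction temperature may alter a poorly folding enzyme's apparent kcat severalfold, even after affinity purification. Existing constants will therefore be reported as apparent and confounded, without adjustment.

For the definitive ranking, all six variants will be built on the fungal sequence. We will make wild type at both temperatures, select the one giving higher specific activity, and fix it for every construct, together with host, induction and purification. Low yields will be met with larger cultures.

Effects will be judged against variation among independent batches. Where titration is feasible, we will report the active fraction and use kcat = Vmax/[active sites]. Curves showing substrate inhibition will be fitted to v = Vmax/(1 + Km/[S] + [S]/Ki), and kcat/Km will take priority whenever Km nears Ki or our highest concentration.

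This precaution rests on limited evidence from an unrelated enzyme. Leading variants will be remade beside wild type at the second temperature to check that their advantage survives.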